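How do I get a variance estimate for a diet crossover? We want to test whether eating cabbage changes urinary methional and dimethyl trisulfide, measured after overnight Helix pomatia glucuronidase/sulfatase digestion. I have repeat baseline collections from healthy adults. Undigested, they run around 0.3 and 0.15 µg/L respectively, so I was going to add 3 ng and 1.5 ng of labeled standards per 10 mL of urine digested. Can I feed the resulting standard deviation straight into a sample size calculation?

Raise your spikes to about 33 ng for methional and 24 ng for dimethyl trisulfide before generating those data. These come from undigested concentration × urine volume × expected treatment increase, allowing roughly 11-fold and 16-fold respectively. Neither molecule offers an obvious place for conjugation, yet digestion releases or forms both in quantity. With your amounts, typical samples would overshoot a 1:5 to 5:1 calibration, and extrapolation error could distort the very variance you need.

Add the standards after incubation, try several people's urine separately, and move the spikes toward a 1:1 ratio. The multipliers have only thin support and apply to healthy adults' urine held at pH 5 and 37 °C for 15 hours. Establish them again on the cabbage diet. Rerun out-of-range specimens with adjusted spikes, since dropping or capping them tends to understate the spread and leave you underpowered.

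Once the concentrations are valid, normalize to creatinine and take logs. Use the standard deviation of within-person differences between collections in a paired power calculation.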